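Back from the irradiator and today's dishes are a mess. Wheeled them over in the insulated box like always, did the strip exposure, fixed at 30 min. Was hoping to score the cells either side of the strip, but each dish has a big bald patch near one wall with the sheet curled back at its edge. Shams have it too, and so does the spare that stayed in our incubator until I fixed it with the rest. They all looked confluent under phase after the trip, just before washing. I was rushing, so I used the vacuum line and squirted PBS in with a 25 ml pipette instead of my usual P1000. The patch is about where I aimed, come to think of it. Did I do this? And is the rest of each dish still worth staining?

Yes, almost certainly. A jet from a 25 ml pipette can tear a confluent sheet and peel it back, and the patch is where you aimed. The cells were intact before washing and the spare has it too, which clears the trip and the irradiation. The vacuum may have helped by catching the loose edge.

The rest is probably worth staining:

1. Check each dish under phase against your strip marks. Keep those with flat, attached cells across the strip and at least one flank, and drop any where the sheet has shifted there.
2. Stain one irradiated dish and one sham first if antibody is scarce. A straight stripe in the expected place and a quiet sham mean you can carry on.
3. Exclude the curled edge plus a fixed margin, say 1 to 2 mm, chosen before scoring. Folds trap antibody, and injured cells can show γ-H2AX.
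4. Score matching positions in the shams. The tear came just before fixation, leaving little time for a response to spread.

Wash very gently during staining, as those edges will keep lifting. If the patch takes out the strip in most dishes, repeat the run.

Next time, go back to the P1000, run warm PBS containing calcium and magnesium down the wall, and always add and remove liquid at one marked spot far from the strip.

Separately, wheeling live dishes back may lower the damage beside the strip, probably by stirring away signals the cells release. Shams can't correct for that. Check once against dishes kept warm and still at the irradiator until fixed, each set with its own shams.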